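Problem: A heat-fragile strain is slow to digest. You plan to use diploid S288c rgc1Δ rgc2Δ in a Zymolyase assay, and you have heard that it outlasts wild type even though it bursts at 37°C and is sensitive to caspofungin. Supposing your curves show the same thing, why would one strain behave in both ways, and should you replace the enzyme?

Cause: Slow digestion is normal for this strain. Its Fps1 channel exports glycerol poorly, leaving several times the usual amount inside. That glycerol is responsible for the heat lysis, drug sensitivity and constant Mpk1 phosphorylation, and all three ease when GPD1 and GPD2 are both deleted.

The link to slow digestion is less certain. Probably the glycerol raises turgor, the cell reinforces its wall, and caspofungin interferes with the reinforcement. That account is unproven, and the wall might resist enzymes while being mechanically weaker.

Action: Compare washed, 30°C-grown mutant and wild-type cells in water, starting near A600 0.7, with 150 µg/ml Zymolyase 20T and with none. If wild type clears as usual, keep the enzyme. Confirm the glycerol excess in unstressed log-phase YPD cultures, normalized to A600, using wild type and fps1Δ as references.

Record the curve as reduced digestibility, make no claim about strength, and attribute the heat and drug phenotypes to glycerol retention.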